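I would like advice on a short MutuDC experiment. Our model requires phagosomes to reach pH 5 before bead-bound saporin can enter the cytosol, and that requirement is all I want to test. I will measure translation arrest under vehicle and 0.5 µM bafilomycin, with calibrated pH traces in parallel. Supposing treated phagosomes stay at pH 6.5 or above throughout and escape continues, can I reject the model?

Yes, and your two groups are enough.

Trouble comes when continued escape under bafilomycin is taken to mean that pH plays no part at all. MutuDCs retain slight acidification at this dose, and ammonium chloride abolishes their measured escape by a mechanism that remains unsettled. Experience varies from lab to lab, so that broader claim calls for both drugs and a pH check in one's own cells.

Your model demands pH 5, however. Phagosomes that never fall below 6.5 are far from meeting that demand, so their remaining acidity cannot rescue it.

Run vehicle and bafilomycin as planned, and compare translation arrest in cells with one bead. Keep the dose and timing of your pH traces identical to those of the escape assay, and show them together. Use beads without saporin to define background. Describe escape as continuing, since similar percentages can conceal a partial reduction.

If arrest stays clearly above background under the conditions you describe, reject the model and report that escape does not require strong acidification.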